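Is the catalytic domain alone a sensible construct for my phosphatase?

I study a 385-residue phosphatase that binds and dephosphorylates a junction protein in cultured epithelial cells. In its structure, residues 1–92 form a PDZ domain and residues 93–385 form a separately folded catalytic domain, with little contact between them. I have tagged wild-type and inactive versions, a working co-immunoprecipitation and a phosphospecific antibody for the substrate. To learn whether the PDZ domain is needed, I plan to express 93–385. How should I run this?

Most people would start by expressing the catalytic domain alone, and for your protein that is the right choice.

Such a construct causes trouble when trimming down to the core also discards a linker or another segment that helps bind substrate. The loss then gets blamed on the recognition domain, although several things were removed. Your PDZ domain ends at 92 and your catalytic domain runs from 93 to the end. There is no intervening segment or tail to lose, so your construct removes exactly the domain in question.

1. Clone 93–385 with a start codon, using the same vector, tag and tag position as for wild type.
2. Transfect it in parallel with wild type, the inactive version and empty vector. The last two show how phosphorylated the substrate is when only endogenous phosphatases are active.
3. Blot for the tag and adjust the DNA amounts to obtain similar expression.
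4. Run your co-immunoprecipitation, comparing recovered substrate with the amount of phosphatase captured.
5. In separate samples lysed with phosphatase inhibitors, measure the phosphospecific signal relative to total substrate. You need both assays because an enzyme can act through contacts too brief to survive washing.
6. Repeat with independent transfections.

If the short protein binds and dephosphorylates about as well as wild type, report that the PDZ domain is dispensable for this substrate at these expression levels. It could still matter at endogenous levels or for other targets.

If it fails, make the usual checks on any inactive fragment. Confirm that it is soluble, assay it on a small generic phosphatase substrate, and try a start site a few residues away. A sound enzyme that consistently fails on the junction protein supports a requirement for the PDZ domain. Go ahead and order the primers you planned.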